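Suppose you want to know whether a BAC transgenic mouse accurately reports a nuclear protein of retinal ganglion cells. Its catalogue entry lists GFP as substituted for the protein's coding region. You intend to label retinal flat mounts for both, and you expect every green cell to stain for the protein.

**1. Would complete overlap establish accuracy?**

No. Such constructs can retain an in-frame stretch of the native gene. If the antibody detects the resulting GFP fusion, even wrongly labelled cells become double-positive. This is known for Lhx4::EGFP retina with one LHX4 antibody, so other combinations need checking.

**2. What should you check before counting?**

Sequence the junction with primers in the 5′ untranslated region and GFP, then compare any retained residues with the antibody's immunogen. Stain transgenic and nontransgenic retinas side by side without anti-GFP. Cytoplasmic staining that traces GFP is suspicious, but its absence cannot exclude a nuclear fusion.

**3. What can you measure in the meantime?**

Choose an independent ganglion cell marker, accounting for other cells it labels. Co-stain it with the protein in nontransgenics and with GFP in age-matched transgenics. Divide double-positive cells by protein- or GFP-positive cells for composition, and by marker-positive cells for coverage. If both fractions agree at two or more ages, conclude that the populations agree, and make no claim about individual cells.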